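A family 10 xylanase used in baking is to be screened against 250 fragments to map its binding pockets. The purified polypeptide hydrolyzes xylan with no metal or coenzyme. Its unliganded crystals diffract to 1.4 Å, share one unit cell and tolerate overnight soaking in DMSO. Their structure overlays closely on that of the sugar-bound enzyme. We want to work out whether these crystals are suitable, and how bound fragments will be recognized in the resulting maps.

Screen the unliganded crystals as they are, and analyze them with PanDDA. The justification follows from how each map arises.

Diffraction averages over all molecules in a crystal. If a fraction q binds a fragment, the density at any point is

observed = (1 − q) × ground + q × bound + noise.

Subtracting the mean across ground-state crystals gives

observed − mean = q × (bound − ground) + (ground − mean) + noise.

The first term is the binding signal. The second is this crystal's own departure from the average. That term can dominate when a missing cofactor leaves loops mobile, creating false events even at high resolution. Such enzymes should normally be co-crystallized with saturating cofactor.

This xylanase uses no cofactor, so that source of variation is absent and there is nothing to restore. Adding sugar would only block the cleft you want to sample.

Collect about 40 solvent-only datasets and a few fragment soaks as the routine pilot. Complete the ground-state model, soak the library, and build fragments into convincing event maps.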